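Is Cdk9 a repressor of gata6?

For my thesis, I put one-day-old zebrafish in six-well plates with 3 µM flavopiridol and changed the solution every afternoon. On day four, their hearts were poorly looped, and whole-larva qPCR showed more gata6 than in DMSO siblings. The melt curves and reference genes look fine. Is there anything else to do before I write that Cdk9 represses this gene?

Yes, find out what gata6 does in the first few hours. Larvae can restore phosphorylation of Cdk9's target by day four despite fresh flavopiridol, and a gene that initially fell may finish above control. Malformed hearts can persist after inhibition fades.

Repeat the treatment, saving RNA and protein from both groups after three hours and on each following day. Blot for polymerase II phospho-Ser2, Cdk9, a loading control and, if possible, total polymerase II. Express normalised phospho-Ser2 as a fraction of the same-age DMSO value. A return towards one points to adaptation, with extra Cdk9 only a supporting hint.

Base your conclusion on the earliest RNA for which that fraction is clearly reduced. A later reversal may be rebound even if phosphorylation never recovers. Then check genetically, confirming protein depletion, because flavopiridol hits other kinases too.

Recovery is only sparsely documented, and hearts may differ from whole larvae, so your own blots matter. If you cannot repeat the work, write that prolonged exposure raised gata6, possibly through compensation, and that activity may have recovered.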